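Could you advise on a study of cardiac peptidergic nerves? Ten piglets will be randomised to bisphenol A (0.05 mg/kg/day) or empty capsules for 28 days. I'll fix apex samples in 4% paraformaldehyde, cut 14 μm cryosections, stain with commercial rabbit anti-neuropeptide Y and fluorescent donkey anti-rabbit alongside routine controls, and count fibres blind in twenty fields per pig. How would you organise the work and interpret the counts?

My first thought is whether everything I count would really be a neuropeptide Y (NPY) fibre. Antibodies can stick to connective tissue, and myocardium autofluoresces. But I'd expect thin, beaded axons, roughly 1 μm across, against diffusely glowing myocytes about ten times wider, and piglets have little lipofuscin. To distort the comparison, background would have to mimic a sizeable share of those fibres, escape the routine controls, and either swamp the signal or differ with treatment. With an abundant, highly conserved peptide, that seems unlikely.

Next I'd compare fixation speed with block size. Formaldehyde penetrates roughly a millimetre in the first hour and then slows, so a whole apex would fix unevenly. Slices about 3 mm thick, fixed promptly and overnight, remove that concern.

I also wonder whether growth would outrun the dose. A 10 kg piglet needs 0.5 mg daily but could roughly double its weight in 28 days, so I'd adjust capsules weekly. Heart growth also spreads fibres apart, but should affect both groups similarly, which heart weights will confirm.

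I think the plan is sound as it stands. I'd sample the same apical region and orientation, cryoprotect in sucrose, and stain both groups together with fixed imaging settings. I'd spread the twenty fields systematically over sections at least 100 μm apart, recording perivascular and myocardial fibres separately. At roughly 0.1 mm² per field, that covers 2 mm² per pig, giving one density per animal and a comparison of five against five. If pigs vary by roughly 20%, differences around 40% should be detectable, while smaller ones could be missed. I'd read a higher or lower count as a bisphenol A effect on the density of NPY-immunoreactive, mostly sympathetic, fibres at the apex. That could reflect altered peptide content or altered fibre number, which PGP9.5 co-staining would help distinguish.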